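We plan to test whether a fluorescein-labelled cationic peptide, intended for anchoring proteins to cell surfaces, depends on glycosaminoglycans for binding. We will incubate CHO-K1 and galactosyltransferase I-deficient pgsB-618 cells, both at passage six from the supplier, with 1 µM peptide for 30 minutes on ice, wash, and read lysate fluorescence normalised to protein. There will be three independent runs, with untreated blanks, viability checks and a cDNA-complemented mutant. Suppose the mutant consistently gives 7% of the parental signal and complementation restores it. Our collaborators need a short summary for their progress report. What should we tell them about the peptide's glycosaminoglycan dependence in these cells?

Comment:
A lysate reading counts all the fluorescein left after washing, so we need to consider what besides cell-bound peptide might contribute. Cationic peptides stick to culture plastic, and lysis buffer can release them, which untreated blanks would not reveal. But that contribution should be similar for both lines, so it has to fit within the mutant's 7%. Subtracting it would only make the dependence look stronger.

Peptide inside the cells would also be counted, as would labelled fragments. Thirty minutes on ice largely suppresses endocytosis and slows proteolysis, however, and our viability checks cover entry through damaged membranes. Losing more mutant cells during washes would lower the raw signal, but normalising to protein accounts for that. Fluorescein is sensitive to pH and local quenching, yet once both samples are dispersed in the same lysis buffer, neither is a credible source of a roughly fourteenfold gap.

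Could the mutant be low for some unrelated reason? A mutagenised line can carry other surface changes, even at matched early passage, but restoring the signal with the missing enzyme's cDNA ties the effect to galactosyltransferase I. That enzyme helps build the linker shared by heparan sulfate and chondroitin sulfate, so the result implicates these chains collectively without distinguishing them. The mutant may also retain a little glycosaminoglycan, so the remaining signal need not represent a separate binding route. Weakly attached peptide will have left in the washes, but what stays attached is the relevant quantity for an intended anchor.

None of this threatens the straightforward interpretation, and we can give it with high confidence on the present design. We will tell our collaborators: “Binding of the labelled peptide to CHO cells is strongly glycosaminoglycan-dependent. After 30 minutes on ice with 1 µM peptide, followed by washing, glycosaminoglycan-deficient pgsB-618 cells retained 7% of the parental CHO-K1 signal, normalised to protein. The reduction was consistent across three independent experiments, and complementation with galactosyltransferase I cDNA restored binding.”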